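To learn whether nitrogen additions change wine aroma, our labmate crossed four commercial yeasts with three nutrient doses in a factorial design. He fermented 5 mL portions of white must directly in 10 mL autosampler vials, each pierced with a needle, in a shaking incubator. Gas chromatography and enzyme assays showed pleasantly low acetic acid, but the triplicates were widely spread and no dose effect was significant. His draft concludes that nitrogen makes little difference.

The conclusion is premature, because agitation adds noise that can hide a dose effect. In vials like these it can push the coefficient of variation (CV) for acetic acid past 25%, probably through aeration. It also tends to lower that acid and can roughly halve higher alcohol acetates, which matter for aroma.

He should repeat the design with the same 5 mL on a stationary shelf, the best of the tested options for replicate agreement. Shaking a smaller volume would be worse. With 3 mL, acetaldehyde and acetic acid climb far above wine concentrations while average CO2 release still tracks larger shaken fermenters.

Not every lab sees this pattern, so he should verify it first with six still and six shaken vials per yeast, fermented to below 1.5 g/L sugar. He should compute CV = 100 × standard deviation / mean for each yeast and trait, average across yeasts, and add up the averages separately for kinetics and metabolites. The condition with the smaller sums is the one to use.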